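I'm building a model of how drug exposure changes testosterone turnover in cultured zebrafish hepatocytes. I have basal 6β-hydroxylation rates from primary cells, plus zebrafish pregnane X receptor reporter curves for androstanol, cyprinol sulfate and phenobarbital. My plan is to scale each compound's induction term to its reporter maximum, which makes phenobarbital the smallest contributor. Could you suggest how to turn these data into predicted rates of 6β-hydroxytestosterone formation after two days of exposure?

Measure the maxima in hepatocytes first, because scaling them to the reporter could reverse your predictions. Provisionally expect millimolar phenobarbital to give about twice the activity of androstanol, even though fish lack the constitutive androstane receptor. Cyprinol sulfate may barely lift activity above baseline.

Your reporter curves are useful for placing the doses. Center androstanol near 20 μM, span the reporter's active range for cyprinol sulfate, and take phenobarbital to about 3 mM, since its midpoint is near 1 mM. Expose for 48 hours alongside vehicle controls, check viability, and measure 6β-hydroxytestosterone separately from the other products.

For each compound, fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. Put those hepatocyte parameters into your model.

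The expected order rests on limited evidence. Hepatocytes may remove steroids and bile salts faster than reporter cells do, but this is untested, so assay the parent compounds in the medium before modeling exposure as constant.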